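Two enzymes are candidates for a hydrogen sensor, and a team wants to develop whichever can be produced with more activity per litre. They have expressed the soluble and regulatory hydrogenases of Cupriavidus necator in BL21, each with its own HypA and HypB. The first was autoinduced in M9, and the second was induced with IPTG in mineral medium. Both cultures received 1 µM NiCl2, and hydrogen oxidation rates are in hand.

Titrate nickel from 1 to at least 100 µM for each enzyme before ranking them. Measured activity equals enzyme amount × matured fraction × turnover rate, and the matured fraction depends on nickel delivery. That dependence differs between systems for unknown reasons. The soluble enzyme is generally satisfied at 1 µM and may decline at 25–100 µM, whereas the regulatory enzyme can improve up to 100 µM. A shared dose therefore need not cancel from their ratio. Compare each at its lowest dose giving maximal activity, using your own triplicates because labs' findings conflict.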